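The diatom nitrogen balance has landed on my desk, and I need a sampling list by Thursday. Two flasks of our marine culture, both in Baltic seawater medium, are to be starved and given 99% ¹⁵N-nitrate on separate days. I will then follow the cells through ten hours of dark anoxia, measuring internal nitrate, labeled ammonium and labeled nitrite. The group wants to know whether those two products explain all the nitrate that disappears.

What do I need for the two sides to be comparable? Nitrate loss includes both isotopes, while my product measurements include only ¹⁵N. The 99% on the bottle won't connect them. In Skeletonema marinoi in this kind of medium, a starved and reloaded store can be only about half labeled, which makes the products look too small. I could spend weeks chasing a leak that isn't there.

So the essential number is f, stored ¹⁵N-nitrate over total stored nitrate at time zero. Two loadings mean two values.

I'll rinse away external tracer with nitrate-free NaCl solution at the medium's salinity, centrifuge the samples and keep the pellets at -20°C. Total nitrate goes on the NOx analyzer, and labeled nitrate goes through the cadmium/sulfamic acid assay. My triplicate time course will also show whether the cells refill their store, which matters because I am treating f as constant.

Thursday's list gets three washed time-zero pellets per flask, and the spreadsheet will compare nitrate lost with (¹⁵N-ammonium formed + ¹⁵N-nitrite formed)/f for each flask separately.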